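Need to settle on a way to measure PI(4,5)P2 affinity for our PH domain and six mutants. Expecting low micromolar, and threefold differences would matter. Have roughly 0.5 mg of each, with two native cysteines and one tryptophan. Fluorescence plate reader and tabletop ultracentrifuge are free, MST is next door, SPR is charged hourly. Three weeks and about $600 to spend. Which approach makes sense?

I'd use liposome cosedimentation, which needs no labeling and can resolve threefold differences. Spend the money on lipids and tubes.

Make sucrose-loaded POPC liposomes with 5% PI(4,5)P2. Mix 0.5 µM precleared protein in 100 µL with eight concentrations spanning 0.5 to 64 µM accessible PI(4,5)P2, counting only the outer leaflet. Incubate for 20 minutes, spin at 100,000 g for 30 minutes, and quantify pellet and supernatant with a sensitive gel stain. Include POPC-only controls and fit allowing for ligand depletion. Triplicates need under 50 µg per variant.

Pilot the wild type first, then repeat it with every liposome batch. If it pellets without lipid, try tryptophan-to-dansyl FRET, provided your reader excites at 280 nm. MST with a His-tag dye is another fallback for tagged proteins, and leaves the cysteines untouched.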